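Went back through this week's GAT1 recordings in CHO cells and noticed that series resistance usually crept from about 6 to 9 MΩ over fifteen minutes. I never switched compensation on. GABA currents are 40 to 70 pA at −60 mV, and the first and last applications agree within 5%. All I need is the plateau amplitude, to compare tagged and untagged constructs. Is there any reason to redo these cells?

No, keep these cells. At 70 pA and 9 MΩ, the voltage error is only about 0.6 mV, and the drift accounts for about 0.2 mV of that. This is negligible for GAT1 at −60 mV. Uncompensated resistance also filters the signal, but for a 20 pF cell the time constant stays below 0.2 ms, which has no bearing on a plateau. The agreement between your first and last applications confirms that the recordings were stable.

Measure each plateau over the same window, subtract the baseline just before the application, and average the repeats to give one value per cell. Divide by capacitance if you recorded it, so that cell size contributes less scatter. You can leave compensation off for the rest of the series, too.

If the constructs do differ, bear in mind that amplitude reflects both the number of transporters at the surface and their turnover, so a smaller current could simply mean lower surface expression.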